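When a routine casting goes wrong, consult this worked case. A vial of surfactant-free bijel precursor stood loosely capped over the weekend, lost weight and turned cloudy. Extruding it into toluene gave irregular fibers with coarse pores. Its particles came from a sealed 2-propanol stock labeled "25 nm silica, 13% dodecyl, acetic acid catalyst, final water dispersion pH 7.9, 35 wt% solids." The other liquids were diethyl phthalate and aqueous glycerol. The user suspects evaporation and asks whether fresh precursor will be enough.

Mix fresh precursor from the same particle stock and cast it as usual. Coarse fibers call for reworking the particles when acid-grafted silica has gone into alcohol after water washes alone. It then comes from about pH 3, carries little charge and can give domains roughly ten times larger. This stock came from pH 7.9, which suits its coverage, so that problem does not apply. The loose cap, lost weight and clouding all support evaporation.

1. Discard the old precursor as solvent waste. Losing 2-propanol can make the liquids separate before extrusion, and topping up is unreliable because some water will have escaped too.
2. Redisperse the stock and make the routine size check. Particles should be near their primary size so that they can cover the interface efficiently.
3. Weigh out enough stock for 16 wt% particles. For 1.00 g of precursor, this is 0.457 g of the 35 wt% dispersion. Keeping the loading fixed makes the result comparable with normal castings.
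4. Bring the liquids to the usual near-critical composition, about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume. Include the alcohol already in the stock, since it supplies nearly all that is needed.
5. Cap tightly, mix until uniform and extrude into toluene the same day. Prompt use limits further drift in composition.
6. If imaging requires exchange into hexane, use hexane containing 5 vol% pentanol and saturated with cetyltrimethylammonium bromide. Plain hexane can break the bijel apart. Treat only the imaging sample, so that the remaining fibers stay free of surfactant.
7. Record confocal pore sizes along the full radius before resuming work. The outer layer alone can look fine while the interior remains coarse, and occasional larger water cavities can occur even in a fine network.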